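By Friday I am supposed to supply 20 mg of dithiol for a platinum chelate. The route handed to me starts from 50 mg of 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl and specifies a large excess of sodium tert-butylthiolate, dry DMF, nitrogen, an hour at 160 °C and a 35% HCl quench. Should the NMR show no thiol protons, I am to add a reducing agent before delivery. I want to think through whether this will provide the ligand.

As written, the route will mostly provide the wrong compound. This substrate loses a sulfur under those conditions, and I should expect about a 60% yield of 2,8-bis(corannulyl)dibenzothiophene. Its symmetrical spectrum, free of SMe and SH, would look like that of air-oxidized ligand, yet no reducing agent could put the missing atom back.

My priority is therefore to book high-resolution MALDI time. Starting from 742.179, the calculated neutral masses are 714.148 for the dithiol, 712.132 for the disulfide and 680.160 for the dibenzothiophene. Reduction makes sense only for the middle one.

Because ions can fragment, I also want NMR on the isolated material. If its lowest-field signal in CDCl₃ falls at δ 8–9 with splittings under 2 Hz, that would back up a mass of 680.160, though I wouldn't assign it on that signal alone.

Lowering the temperature is worth trying first, with no guarantee that it preserves the sulfur. I'll spend 5 mg on that, warn the group that Friday may slip, and release ligand only after verifying two sulfurs.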